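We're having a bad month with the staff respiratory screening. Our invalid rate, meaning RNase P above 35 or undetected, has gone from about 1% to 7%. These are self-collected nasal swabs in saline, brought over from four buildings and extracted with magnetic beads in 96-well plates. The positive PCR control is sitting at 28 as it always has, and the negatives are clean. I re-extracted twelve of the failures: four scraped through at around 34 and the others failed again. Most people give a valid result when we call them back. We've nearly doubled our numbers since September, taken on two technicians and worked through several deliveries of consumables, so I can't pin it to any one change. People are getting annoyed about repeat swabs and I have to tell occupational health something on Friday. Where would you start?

Start with what's arriving in the tubes. Failures that persist on re-extraction but clear on recollection suggest too little material, most likely from new participants swabbing poorly. Plot all RNase P values since August by building, first visit, kit lot, technician and plate position, then check these in order:

1. Poor swabbing would cluster in newcomers or one building. Supervise collection there for two days, with 15 seconds per nostril, and add a picture guide.
2. A changed swab or saline tube would give a step after a delivery. Check swab type and fill volume, compare lots in ten volunteers, and pull any bad lot.
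3. Transport problems would track with building or delay. Refrigerate drop boxes and add a pickup.
4. Extraction remains possible, because your PCR control doesn't test it and the repeats may have shared a bad reagent. Extract one pooled sample across both new technicians and reagent lots. Also dilute failed eluates 1:5, since improvement means inhibition and calls for checking washes and bead drying.

On Friday, tell occupational health that insufficient sample is the leading explanation, still unconfirmed, and that you're trialling supervised collection and checking supplies, with an update in a week. Keep the cutoff at 35, and supervise every repeat using a proven kit lot so people are unlikely to need a third swab.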